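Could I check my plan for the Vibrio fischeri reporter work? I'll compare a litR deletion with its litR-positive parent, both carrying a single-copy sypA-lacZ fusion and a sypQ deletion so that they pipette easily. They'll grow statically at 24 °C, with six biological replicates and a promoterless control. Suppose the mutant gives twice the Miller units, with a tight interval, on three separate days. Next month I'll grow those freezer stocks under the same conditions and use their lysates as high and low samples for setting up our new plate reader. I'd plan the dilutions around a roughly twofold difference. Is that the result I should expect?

What has to carry over to next month? Only a measured difference between two strains, grown again in the same way. I don't need LitR to act directly on the promoter, or the result to hold in another medium.

Could cells be lost unevenly during sampling? Static cultures can put cells into pellicles or clumps that escape the pipette and distort the optical density. But both strains lack sypQ, which removes the main Syp-dependent source of that problem. Could the deletion itself alter reporter activity? Perhaps, but it is present in both rounds, so its effect is already in your ratio.

Could the signal come from somewhere else? The promoterless control shows the background. A single-copy fusion avoids differences in plasmid number. Could the result be luck? Six biological replicates and a tight interval on three days make that unlikely.

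Does freezing favour a different population? I wouldn't expect it to. Properly kept stocks involve essentially no growth, so there is little chance for variants to take over. You are returning to the same stocks, temperature and static conditions.

What changes when cells become lysate? Miller units are normalised for cell density, volume and reaction time. The reader simply sees the colour made by the enzyme in each well. Equal volumes will therefore differ twofold only if they represent similar amounts of cells. Would the new instrument change the ratio? A different path length scales both blanked signals alike. Saturation would compress the difference, but your dilution series is there to find that limit.

Yes, I'd expect roughly twofold again, with the litR mutant as the high sample, and I'm quite confident. Go ahead with the dilutions as planned, making the lysates from matched amounts of cells.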